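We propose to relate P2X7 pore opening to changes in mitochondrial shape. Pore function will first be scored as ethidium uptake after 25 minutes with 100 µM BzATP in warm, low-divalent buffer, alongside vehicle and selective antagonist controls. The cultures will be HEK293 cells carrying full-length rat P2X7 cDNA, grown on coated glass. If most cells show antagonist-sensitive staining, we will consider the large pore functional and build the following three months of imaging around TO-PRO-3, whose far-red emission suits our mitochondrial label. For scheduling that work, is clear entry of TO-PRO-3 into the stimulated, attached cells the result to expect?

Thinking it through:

The inference depends on whether ethidium is a fair stand-in for TO-PRO-3. Ethidium carries one positive charge, whereas TO-PRO-3 carries two and is more elongated, so their entry rates need not match. However, TO-PRO-3 closely resembles YO-PRO-1 in size and charge, and YO-PRO-1 is a standard P2X7 permeant. Full-length rat P2X7 supports robust dye uptake, and 100 µM BzATP in low-divalent buffer is a strong stimulus. Outright exclusion therefore seems unlikely.

TO-PRO-3 is also used to report pannexin 1 opening, raising the possibility that it needs a separate pathway. Yet P2X7 itself can conduct cationic dyes of this size, so passage through pannexin in other settings does not imply a requirement for it here.

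Prolonged stimulation can make these cells bleb, detach or die, and an antagonist would prevent those outcomes along with pore opening. Some ethidium staining at 25 minutes could thus reflect damage. That limits what the endpoint proves, but uptake through rat P2X7 normally starts within seconds to minutes, well before lysis, and coated glass should retain enough cells over that interval.

The remaining differences are practical. Ordinary imaging medium contains enough calcium and magnesium to reduce receptor activation, so the ethidium result transfers best if the same warm, low-divalent buffer is kept. TO-PRO-3 also bleaches readily and is usually used at lower concentrations, but these points should affect brightness more than entry.

Clear, antagonist-sensitive TO-PRO-3 entry into the attached cells is the result to expect, with fairly high confidence. The work can be scheduled as proposed, using the same buffer and setting dye concentration and exposure during the first imaging session.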